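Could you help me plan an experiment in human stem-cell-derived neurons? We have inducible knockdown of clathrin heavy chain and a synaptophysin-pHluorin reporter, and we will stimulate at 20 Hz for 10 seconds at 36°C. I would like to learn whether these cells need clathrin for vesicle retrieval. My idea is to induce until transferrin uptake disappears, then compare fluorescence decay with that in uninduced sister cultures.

The most useful change is to keep depleting after transferrin uptake disappears. In cultured mouse hippocampal neurons at room temperature, about 75% loss of somatic clathrin largely abolishes uptake but barely affects retrieval, while about 90% loss strongly inhibits both. Deep loss also impairs retrieval at 34–37°C, although tolerance of partial loss hasn't been established at that temperature, or in human neurons. Results also conflict between labs, possibly for reasons other than depth, so you need your own curves.

1. Sample daily after induction, including a stage near 75% loss and continuing to about 90%. Let the measurements set the schedule.
2. At every stage, stain for clathrin and assay transferrin uptake and retrieval, running both assays at 36°C alongside uninduced controls. Quantify clathrin in boutons as well as somata, since terminals might lose it later.
3. Normalize each pHluorin trace to its own peak, because deep depletion can shrink responses to long trains. Plot retrieval rate and uptake against the clathrin remaining.
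4. If retrieval is blocked, express a wild-type heavy chain that escapes your knockdown. Look for both clathrin and retrieval to return to control levels.
5. Apply acidic external buffer while fluorescence lingers. Quenching shows that the reporter is stranded on the surface. Also confirm by staining that proteins such as AP2 and dynamin are not reduced.
6. Before claiming a direct role, confirm a late block by acute clathrin inactivation. The other controls neither identify the failing step nor exclude indirect effects of prolonged depletion.

If the two processes decline together, transferrin is an adequate guide for your cells. If retrieval persists at your lowest clathrin level, report tolerance of that particular loss. If it fails only near 90% and is rescued, call it clathrin-dependent and work at that depth from then on.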